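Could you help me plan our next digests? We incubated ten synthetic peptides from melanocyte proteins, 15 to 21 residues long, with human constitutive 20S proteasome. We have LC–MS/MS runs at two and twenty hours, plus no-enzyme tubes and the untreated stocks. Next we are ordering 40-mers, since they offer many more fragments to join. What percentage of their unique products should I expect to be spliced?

Expect a lower percentage than you get now, perhaps a fifth. You will probably find more spliced sequences, but ordinary cleavage products increase much faster. Counting pairings misses the role of the ends. An end fragment needs only one cut, so it is abundant and probably feeds splicing preferentially, and a 40-mer still has just two ends. Here is how I would make the forecast.

1. Work from the two-hour samples to limit product re-entry, and remove anything found without enzyme.
2. Search the untreated stocks for faulty precursors, particularly deletions, and exclude products sharing their junctions. The proteasome can cut these impurities into apparent spliced peptides that your no-enzyme tubes will never show. Watch hydrophobic substrates especially, and confirm important products with an independent synthesis of the substrate.
3. Mark a product as terminal if it contains the substrate's first or last residue, in either splice partner. Mark the others as internal, and flag ambiguous mappings.
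4. Calculate the spliced fraction of terminal products, T, and of internal products, I. With w as the terminal fraction of all unique products, the overall share is wT + (1 − w)I.
5. Estimate w from a pilot 40-mer digest. Until you have your own values, use T = 0.5 and I = 0.13. Assuming w is 0.1–0.3 then gives about 17–24%.
6. Plot w, T and I against length for every substrate. You should see w fall while the others hold fairly steady. If they drift, use length-specific values. Resample whole substrates for uncertainty.
7. Use only internal products for conclusions about splice-site preferences or protein degradation. That can cost around 70% of spliced identifications, so the longer substrates are still worth ordering.

The direction is firmer than the numbers, because evidence beyond 35 residues is thin and levels depend on the search pipeline. The forecast concerns distinct sequences and does not give molar yield.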